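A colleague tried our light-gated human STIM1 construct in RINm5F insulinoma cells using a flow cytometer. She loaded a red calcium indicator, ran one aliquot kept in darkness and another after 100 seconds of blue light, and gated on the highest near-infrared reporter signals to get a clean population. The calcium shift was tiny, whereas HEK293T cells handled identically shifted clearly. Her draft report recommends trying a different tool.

The recommendation is premature, because her gate may have removed the best responders. The construct opens whatever Orai the host provides, and under those conditions high expression can reduce the response. A bright gate is harmless in HEK293T, where almost all expressing cells respond, but it need not be harmless here.

She should reopen the files and divide the whole reporter-positive range into bins, starting just above the untransfected control. Within each bin, she should calculate (F − F0)/F0, taking F as the illuminated median and F0 as the dark median. Plotting this against reporter signal will reveal any decline. She should also plot F0, since a high baseline lowers the quotient.

If the dim bins do better, she should repeat the run alongside a construct carrying both actuator and human Orai1 on one transcript. The matching channel should restore the upper bins and roughly level the curve. Fly Orai is no substitute. The decline is documented in just one β-cell line, with no proven mechanism, so her own bins must settle the matter.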